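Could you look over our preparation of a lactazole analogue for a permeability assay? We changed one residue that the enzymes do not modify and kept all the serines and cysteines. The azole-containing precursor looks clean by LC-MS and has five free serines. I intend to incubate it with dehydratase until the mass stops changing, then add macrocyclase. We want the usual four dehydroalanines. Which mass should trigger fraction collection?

With that schedule, expect your main peak 18.011 Da below the compound you want. Clean azoles do not guarantee the right dehydration pattern. Left without macrocyclase, the dehydratase can convert all five serines, including the one you mean to keep. Ring closure probably saves that residue by capturing the peptide first.

Measure an aliquot before cyclizing. A drop of about 90 Da from the azole intermediate means five dehydrations, whereas you need 72 Da. Subtract the leader amide and another 18.011 Da from the measured neutral mass to predict the macrocycle.

Simply adding the last two enzymes together is unlikely to fix this. The ring then tends to close before one slow serine reacts, leaving you 18 Da heavy.

For the preparation, return to unmodified precursor and supply every enzyme at the outset, each at 1–2 µM. Include 10 µM compatible glutamyl tRNA, its synthetase, glutamate and Mg-ATP, and leave it overnight at 25 °C. Analogues can behave differently, so try all three schedules on a small scale before setting the collector.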